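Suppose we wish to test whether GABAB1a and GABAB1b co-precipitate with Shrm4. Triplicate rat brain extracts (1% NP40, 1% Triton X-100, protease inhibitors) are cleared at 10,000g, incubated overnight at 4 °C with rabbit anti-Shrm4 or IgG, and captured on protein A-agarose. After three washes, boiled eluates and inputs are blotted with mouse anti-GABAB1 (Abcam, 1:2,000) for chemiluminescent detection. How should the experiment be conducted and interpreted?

A clean IgG lane would not reveal a blotting antibody that recognised the wrong protein. However, GABAB1a and GABAB1b give a characteristic pair at roughly 130 and 100 kDa. Unrelated proteins would have to match both sizes and also be enriched by anti-Shrm4, which is unlikely. Reduced rabbit heavy chain runs near 50 kDa and should be barely detected by a cross-adsorbed anti-mouse secondary.

The IgG control also cannot reveal receptor carried down in incompletely dissolved membrane or synaptic fragments containing Shrm4. A 10,000g spin leaves some small particles, although 2% total detergent should dissolve most membrane. This mainly limits claims about direct binding, and an aliquot cleared at 100,000g can confirm that the association is soluble. Boiling can aggregate membrane receptors, but that would show in the identically treated inputs, and gentler heating is needed only if the bands are lost or smeared.

The experiment can proceed as planned, with equal extract and antibody amounts, cold detergent-containing washes, reducing sample buffer and a gel of about 7.5%. The GABAB1 antibody should recognise the region shared by both isoforms, a known input fraction should run alongside, and Shrm4 recovery should be confirmed. Both bands appearing in all three Shrm4 precipitates, aligned with the input and absent or much weaker with IgG, would show that both isoforms co-precipitate with Shrm4, directly or through partners. A single band would suggest isoform preference only if both were clear in the input and recovery were compared against their input levels.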